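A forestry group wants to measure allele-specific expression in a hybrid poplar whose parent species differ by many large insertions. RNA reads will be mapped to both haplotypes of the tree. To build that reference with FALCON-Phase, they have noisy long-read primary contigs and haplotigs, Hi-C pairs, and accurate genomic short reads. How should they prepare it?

Take a haplotig of length L with haplotype-specific ends, so that it aligns only from s to e. Default placement keeps e − s bases and loses s + (L − e). Summed over haplotigs, this can reach tens of megabases, leaving some transcripts without their true reference. The loss vanishes when s = 0 and e = L, so make placement report those values while keeping the aligned location. Retained sequence keeps its k-mers, so verify that missing heterozygous read k-mers barely increase across both phases. Identify allelic differences from unzip-style output, since pseudohaplotypes substitute primary sequence for absent haplotigs.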